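A hasty reader sees a protein overlapping a caveola, a tiny membrane pit, and calls it a caveolar protein. It may really sit on an adjacent clathrin-coated pit, too close for the microscope to separate. Labelling clathrin too shows whether the association survives away from that neighbour.

Likewise, RNA in vesicles harvested from flavivirus-infected cells looks like cargo, although some belongs to virus collected with them. Moderate heat with an RNA-digesting enzyme removes the viral share, because the vesicles tolerate heat better.

In each case, an unresolved neighbour is mistaken for part of the target.

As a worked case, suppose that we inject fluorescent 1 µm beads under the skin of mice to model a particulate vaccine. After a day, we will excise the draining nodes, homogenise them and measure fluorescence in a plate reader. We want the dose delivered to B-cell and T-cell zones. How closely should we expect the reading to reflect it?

The reader reports one number for adjoining compartments, and so assigns all their contents to the target. Beads in the capsule, the sinus beneath it and attached lymphatics correspond to the clathrin-bound protein and the virus. Expect an overestimate, of unknown size. Since beads inside and outside are identical, there is no difference in heat sensitivity to exploit, and we must resolve the neighbours instead.

With bacteria, homogenates can give hundreds to a thousand colonies despite almost no entry, so culture needs compartment counts beside it. Test the beads that way too. Leave matched nodes untrimmed, section at several depths, and stain B220, CD3 and nuclei. Image complete sections, including margins, and report the fraction of beads within lymphoid zones alongside total fluorescence.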